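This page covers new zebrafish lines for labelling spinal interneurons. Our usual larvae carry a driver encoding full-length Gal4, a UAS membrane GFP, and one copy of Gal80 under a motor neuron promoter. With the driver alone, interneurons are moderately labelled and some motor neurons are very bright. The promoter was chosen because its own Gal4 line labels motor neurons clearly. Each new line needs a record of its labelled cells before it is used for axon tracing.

The brightest cells are the ones you want removed, and the promoter was judged through Gal4 amplification. Gal80 acts by binding Gal4, so that promoter may supply too little to turn them off.

1. Record driver brightness and staining for the promoter's native protein in each cell class. The amplified pattern alone overstates likely repression.
2. Provisionally expect loss in moderately driven, protein-positive cells and retention in protein-negative cells. Flag bright cells, which can escape even when the protein is present.
3. Image the exact genotype beside clutchmates lacking Gal80, because the outcome depends on pairing and dose. Include a motor neuron stain so that identity does not rest on GFP.
4. Inspect axons leaving the cord, since they can reveal survivors that cell counts miss.
5. If motor neurons persist, try another Gal80 copy or a different motor neuron Gal80, then reimage to see whether it sufficed.
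6. Record the observed cells, because tracing will include them all.

This caution comes from qualitative imaging in fly clock neurons. Step 3 tests whether it applies to your fish.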